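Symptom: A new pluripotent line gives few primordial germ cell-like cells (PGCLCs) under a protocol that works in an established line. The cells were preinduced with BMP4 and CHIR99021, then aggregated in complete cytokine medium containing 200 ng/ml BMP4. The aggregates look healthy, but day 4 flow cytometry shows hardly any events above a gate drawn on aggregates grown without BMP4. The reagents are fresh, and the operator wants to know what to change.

Explanation: Every sample in this experiment has been exposed to BMP4, including the supposed negative. Following preinduction with BMP4 and a WNT agonist, additional BMP4 reduces PGCLC formation in some lines. The complete medium may therefore be inhibitory, while the gate hides a successful induction in the comparison wells.

Remedy:

1. Redraw the gates on undifferentiated and reporter-free cells. Reanalyze the existing files with the BMP4-free aggregates as an experimental sample.

2. Start a fresh run on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Stop at 24 hours and leave out activin A.

3. Form aggregates of 6,000 cells in Advanced RPMI 1640 with GlutaMAX, nonessential amino acids and 10% knockout serum replacement. Include SCF at 100 ng/ml, EGF at 50 ng/ml, LIF at 10 ng/ml, IWR1 at 2.5 µM, and Y-27632, forskolin and bpV(HOpic) at 10 µM each.

4. Vary aggregate BMP4 from zero through several doses to 200 ng/ml, fully replicating zero. This is the decisive step, because the response may decline across the whole range.

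5. If all doses perform badly, withdraw one component at a time before raising concentrations. IWR1 and forskolin are more likely to be needed than bpV, but retest them at the preferred BMP4 level.

6. Select on day 4 by both positive percentage and yield (positive fraction × live cells per aggregate). Verify SOX17, TFAP2C, POU5F1 and NANOS3 in sorted cells, along with lowered SOX2. For lines lacking a reporter, collect CD9 and ITGA6 double-positive cells and stain them, expecting only about a quarter to a half to be PGCLCs.

Limits: The advantage of zero rests on little evidence, from white rhinoceros cells, so titrate every clone. Specification still depends on BMP, and the idea that preinduction supplies enough is unproven. Do not carry the omission into standard mouse or human protocols, whose preinduction lacks BMP4.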